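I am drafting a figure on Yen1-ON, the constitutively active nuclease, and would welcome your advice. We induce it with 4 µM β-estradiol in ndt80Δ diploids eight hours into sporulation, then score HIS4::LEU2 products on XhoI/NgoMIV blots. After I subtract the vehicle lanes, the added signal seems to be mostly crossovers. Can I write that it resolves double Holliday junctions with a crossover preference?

Hold that claim, because unbiased cleavage can look like this. Breaks continue during arrest, and Yen1-ON probably consumes young intermediates that become noncrossovers in your vehicle culture. Your subtraction therefore undercounts its noncrossovers.

Put REC104-FRB into an anchor-away background. Once junctions have accumulated, around hour seven, stop breakage with 1 µg/mL rapamycin. Induce about an hour later, delaying if products still rise with rapamycin alone. Within the induced culture, calculate (final crossovers − crossovers at induction) / (final noncrossovers − noncrossovers at induction). Claim a preference only if that stays well above one.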